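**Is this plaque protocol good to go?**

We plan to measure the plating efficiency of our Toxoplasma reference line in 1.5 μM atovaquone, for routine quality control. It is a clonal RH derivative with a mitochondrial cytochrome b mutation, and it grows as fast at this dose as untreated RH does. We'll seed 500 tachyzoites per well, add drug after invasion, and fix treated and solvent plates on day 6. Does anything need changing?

**Best answer**

A mitochondrial mutant, an inhibitor and a standard stopping day is a combination worth checking. Assays that depend on growth overlook survivors whenever those survivors fall behind the schedule. Mitochondrial DNA repair mutants can do so in atovaquone, remaining alive in wells that look empty for a week, so their survival is underestimated.

That error requires slow growth under the drug. Your line grows at the ordinary rate at exactly this concentration, so its plaques will arrive at the ordinary time.

Run it as written. Give invasion 4–5 hours, leave the drug on, and fix both sets on day 6. Stain with crystal violet, and report treated plaques as a percentage of solvent plaques.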